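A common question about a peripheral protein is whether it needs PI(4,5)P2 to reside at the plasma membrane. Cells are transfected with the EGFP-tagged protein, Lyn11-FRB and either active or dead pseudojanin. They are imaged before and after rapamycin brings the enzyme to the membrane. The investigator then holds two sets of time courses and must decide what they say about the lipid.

Begin with the baseline, because Lyn11-FRB can itself reduce a protein's membrane localization. Both enzyme groups contain this anchor, and normalizing to the pre-rapamycin signal resets any deficit to 100%. With little left to release, a lipid-dependent protein could appear indifferent.

Image the protein alone, with the anchor and with the complete system, matching expression, total DNA and time after transfection. From mean membrane and cytosolic intensities, calculate L = 100 × M/(M + C), and compare the unnormalized values. Free EGFP, imaged separately, defines the floor.

If L is unchanged and well above that floor, read the time courses as a test of retention over minutes. If it falls, try less anchor or another tether, confirming that localization recovers and rapamycin still releases a PI(4,5)P2 reporter.

Check weak or negative results without the anchor by expressing constitutively active 5-phosphatase IV for about 14 hours, alongside inactive-enzyme and protein-only controls. Loss specific to the active enzyme supports dependence, possibly indirect. Evidence for anchor interference is limited to one protein, so each new case needs testing.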